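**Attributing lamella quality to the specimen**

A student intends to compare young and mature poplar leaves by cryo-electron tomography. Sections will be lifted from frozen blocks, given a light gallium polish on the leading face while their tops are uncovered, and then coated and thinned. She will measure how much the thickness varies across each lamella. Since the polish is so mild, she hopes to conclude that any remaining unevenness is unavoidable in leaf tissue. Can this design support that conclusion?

It cannot. In Arabidopsis roots, that preparation inadequately controls milling streaks, or curtains, yet the same tissue thins with an unbroken coat and few streaks after an organometallic platinum top cap, a 1 nA polish and a face coat. Her unevenness might therefore be avoidable too. Outcomes vary among laboratories and may not transfer to leaves, so she should test the complete sequence on any material that streaks, alongside sections given the 1 nA polish before the cap. She should make that comparison before attributing anything to the leaf.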